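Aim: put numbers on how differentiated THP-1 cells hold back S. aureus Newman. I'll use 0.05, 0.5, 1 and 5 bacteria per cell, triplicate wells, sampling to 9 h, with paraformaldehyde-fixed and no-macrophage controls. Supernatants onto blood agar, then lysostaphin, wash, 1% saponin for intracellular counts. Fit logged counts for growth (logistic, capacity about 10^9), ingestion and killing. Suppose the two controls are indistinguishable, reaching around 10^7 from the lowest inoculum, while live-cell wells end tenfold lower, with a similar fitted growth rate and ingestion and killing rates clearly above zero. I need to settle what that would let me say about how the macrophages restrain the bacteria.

I picture a bacterium landing in the well, adjusting to the medium and dividing until a macrophage catches it. Could crowding slow it in a way the logistic equation misdescribes? At 10^7 against a capacity of 10^9, the predicted slowing is only 1%. A tenfold deficit over nine hours needs an average net loss of roughly 0.26 per hour, far more than a plausible crowding error, and the denser controls would feel crowding first. The curve's shape could matter late at the highest inocula, but cannot explain the lowest.

At sampling, my bacterium might be stuck outside a cell, missing the supernatant plate and then dying in lysostaphin. That could masquerade as ingestion and killing. However, sticking would have to hide about 90% of the population to explain the deficit alone. Fixed cells are imperfect copies of live surfaces, but their agreement with cell-free wells makes passive trapping on that scale unlikely.

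If it has been swallowed, it faces oxidants, acid and enzymes while being largely sheltered from a brief lysostaphin treatment. Could it die during recovery instead? The wash removes external enzyme before lysis, and saponin acts on cholesterol-containing membranes, which the bacterium lacks. With thorough washing and prompt plating, a survivor should still form a colony. Meanwhile, its uncaught neighbours have kept dividing, and each early capture has removed all that bacterium's potential descendants from the supernatant.

I would conclude that live THP-1 cells restrain Newman in a way well explained by ingestion followed by killing, with no detectable slowing of extracellular multiplication. I would report the rates as model estimates for these inocula and nine hours, without assigning a molecular killing mechanism or excluding a small secreted contribution. At the lowest inoculum, the macrophages leave about 90% fewer bacteria than the controls, holding back the population without clearing it.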